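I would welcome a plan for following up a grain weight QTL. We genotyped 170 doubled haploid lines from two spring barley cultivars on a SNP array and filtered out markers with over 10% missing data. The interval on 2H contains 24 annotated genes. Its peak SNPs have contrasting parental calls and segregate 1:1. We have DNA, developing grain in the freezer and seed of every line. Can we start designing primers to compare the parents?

Yes, go ahead. Clean markers need extra scrutiny in allopolyploids, where a probe may read the other subgenome and make a lost segment look like an ordinary allele. Barley is diploid and has no homoeologous subgenome to supply that signal. You can take your peak SNPs as normal allelic differences and use the standard route.

1. Define the interval. Place the markers bounding the QTL support interval on the current reference, and check that their genetic and physical orders agree. Identify lines with crossovers inside it, because these offer the most direct way to shorten your list.

2. Grow those recombinants in replicated plots with both parents. Add markers to locate their crossovers, and see which part of the interval consistently goes with heavier grain. Put your greatest effort here, since a misclassified line can exclude the right gene.

3. Rank the remaining genes by predicted function and expression in the spike or developing grain. Keep those of unknown function on the list.

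4. Design primers for the exons, splice sites and promoters of the leading genes. Check that each pair has a unique match in the reference, then amplify and sequence both parents. Align the sequences and note premature stops, frameshifts, splice changes, substitutions at conserved residues and promoter variants.

5. Measure candidate expression in grain at matched stages, using at least three biological replicates and validated reference genes. A gene with identical coding sequence in both parents may still differ in regulation.

6. Convert promising variants into routine markers and score the population. Confirm that they map to the peak and agree with the informative recombinants.

7. Test the best candidate using independent mutants, gene editing or complementation. Neighbouring variants are inherited together, so association in this cross alone cannot show which one changes grain weight.

You can order primers for the strongest candidates now, while the recombinants are growing.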